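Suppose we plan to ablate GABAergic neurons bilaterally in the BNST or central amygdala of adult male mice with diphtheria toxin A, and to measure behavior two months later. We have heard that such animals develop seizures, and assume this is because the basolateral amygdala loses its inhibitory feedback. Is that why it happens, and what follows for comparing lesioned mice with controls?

The usual calculation equates lesioned minus control behavior with lost normal function, which omits the epilepsy affecting essentially every lesioned male by two months.

The seizures require posterior basolateral amygdala glutamatergic neurons, since ablating those simultaneously prevents both seizures and deaths. Lost feedback is the favored interpretation, but cells that merely passed along seizures from elsewhere would be just as necessary.

The method follows under either account:

1. Observed immobility combines ordinary stillness with any contributed by seizures and recovery, so seizures must be assessed separately.
2. Seizures occur particularly in new surroundings, so film both groups through a cage transfer and score them blind on the modified Racine scale.
3. Over a third of these mice die within four months, so review unexplained deaths.
4. Stillness is ambiguous on film, so follow seizure signs or unexplained immobility by trying synchronized video and EEG during the test.
5. Analyze with and without seizures and recovery, allowing that chronic epilepsy may contribute to the remainder.

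We will therefore screen first and, if the mice seize, attribute differences to an ablation that also causes epilepsy.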